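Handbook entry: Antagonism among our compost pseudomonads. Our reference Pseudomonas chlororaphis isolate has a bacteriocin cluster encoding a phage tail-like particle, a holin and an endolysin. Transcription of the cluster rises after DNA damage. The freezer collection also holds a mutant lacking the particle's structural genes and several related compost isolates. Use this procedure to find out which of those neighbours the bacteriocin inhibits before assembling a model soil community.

Most people would first induce with mitomycin C and test the culture fluid, and that is the right choice here. Induction can mislead when a bacteriocin has no way out of the cell. Syringacin M, for example, lacks a known dedicated lysis gene, and its effect is revealed by drying a grown co-culture and allowing regrowth. Our cluster encodes a holin and an endolysin, which break open induced cells, so a drying step is unnecessary.

1. Grow the reference isolate and the mutant in broth at 28°C to early exponential phase, because actively growing cells respond well to induction.
2. Split each culture and add mitomycin C to one half, starting at 0.5 µg/mL. The untreated half shows spontaneous activity. Handle the drug and its waste as cytotoxic.
3. Keep shaking for several hours or overnight, following OD600. Falling turbidity indicates lysis. If it never falls, try a small range of doses.
4. Centrifuge and pass the supernatants through 0.22 µm filters, so that surviving cells cannot grow on the test plates.
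5. Seed a soft agar lawn with each compost isolate. Spot on 5 µL of tenfold dilutions of each filtrate, since a series allows susceptibilities to be compared.
6. Also spot sterile medium containing the same drug concentration, to reveal any inhibition from carryover.
7. Incubate overnight and record the greatest dilution that clears each lawn. Bacteriocin clearing fades evenly with dilution, whereas separate plaques point to a replicating phage.
8. Score an isolate as sensitive when the reference filtrate inhibits it and neither the mutant filtrate nor the drug control does. Repeat with independent cultures before choosing community members.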